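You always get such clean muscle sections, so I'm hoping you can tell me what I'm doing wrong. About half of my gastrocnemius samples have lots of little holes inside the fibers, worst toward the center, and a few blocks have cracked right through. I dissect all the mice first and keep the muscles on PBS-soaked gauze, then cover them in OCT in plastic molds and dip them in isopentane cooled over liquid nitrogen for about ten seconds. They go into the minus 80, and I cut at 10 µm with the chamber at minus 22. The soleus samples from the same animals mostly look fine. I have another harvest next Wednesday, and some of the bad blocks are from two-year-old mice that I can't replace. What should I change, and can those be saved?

Those holes are ice crystals from slow freezing, which is why the thin soleus escapes. Wet gauze adds water and the OCT insulates. For Wednesday:

1. Freeze each muscle as you dissect it, blotted dry, with no PBS.
2. Stand it on cork in a little tragacanth or OCT, leaving the tissue bare.
3. Cool the isopentane until white solid forms on the beaker's bottom, around minus 150°C, and recool between samples.
4. Plunge and swirl for about 20 seconds, then move it to dry ice with chilled forceps. Losing the thick OCT should also reduce cracking.
5. Let the isopentane evaporate, then store in prechilled tubes. Your cutting settings are fine.

The old blocks can often be improved. Let one just thaw completely at room temperature, remove the OCT, blot and refreeze as above. The holes often largely close, though cracks will stay. Practice on a replaceable bad block first, and take anything you need for RNA or enzyme assays before thawing. Refreezing can alter fiber size, so treat comparison groups alike.

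Before risking the two-year-old samples, try sections nearer the ends, where freezing was faster. They may be good enough for staining, though not for comparing fiber size with midbelly sections.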